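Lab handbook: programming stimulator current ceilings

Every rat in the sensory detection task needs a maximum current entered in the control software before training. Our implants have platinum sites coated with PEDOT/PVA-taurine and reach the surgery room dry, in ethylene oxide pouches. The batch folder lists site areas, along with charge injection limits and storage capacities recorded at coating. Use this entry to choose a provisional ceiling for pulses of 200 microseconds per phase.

1. Take sterilised, aerated arrays from the batch and rehydrate them fully in buffered saline. Drying and gas treatment are likely to have reduced the injection limit, so a ceiling calculated from the folder could drive sites past their safe polarisation.
2. Pulse them even if storage capacity matches the folder, because that reading can hold steady while the limit falls. Use charge-balanced biphasic pulses of 200 microseconds per phase to match the task.
3. Subtract the access voltage from the final cathodic voltage to exclude the resistive drop. Step up the current until the remainder reaches −0.6 V against Ag/AgCl.
4. Calculate limit = current × phase width / geometric area, and log each array's mean as its baseline. Do not substitute a standard discount, since the supporting data are few and none is established.
5. Keep the provisional ceiling below limit × site area / phase width, allowing for the weakest sites, because a mean can hide them.
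6. Verify polarisation in the implanted animal before training, and lower the ceiling as needed. A current acceptable in saline may be excessive in brain.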